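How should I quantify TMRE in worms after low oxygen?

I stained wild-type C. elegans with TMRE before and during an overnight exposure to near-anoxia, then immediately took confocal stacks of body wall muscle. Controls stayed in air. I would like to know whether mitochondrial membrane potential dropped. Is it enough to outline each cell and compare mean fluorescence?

No. After severe hypoxia, TMRE stains mitochondrial protein aggregates as well as polarized mitochondria, even in wild-type worms. These bright puncta can raise your cell mean and hide depolarization.

Working in background-subtracted single slices, draw a mitochondrial mask that includes the dim ones. Detect compact bright spots with identical settings in both groups, dilate them by about one optical resolution width, and remove them. Report each worm's median remaining intensity relative to same-day controls, and count puncta separately. The actual bias is unmeasured, so compare your result with and without exclusion.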